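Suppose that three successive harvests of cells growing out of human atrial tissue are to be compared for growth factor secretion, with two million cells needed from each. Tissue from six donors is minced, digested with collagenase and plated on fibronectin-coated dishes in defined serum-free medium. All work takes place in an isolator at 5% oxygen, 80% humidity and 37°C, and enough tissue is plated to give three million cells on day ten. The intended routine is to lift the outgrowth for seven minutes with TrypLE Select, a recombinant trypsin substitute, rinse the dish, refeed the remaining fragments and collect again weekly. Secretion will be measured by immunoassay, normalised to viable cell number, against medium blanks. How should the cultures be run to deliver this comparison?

Your first harvest looks comfortable, since three million cells leaves a million to spare. The second and third depend on the fragments staying attached and sending out new cells, so what matters is the state of the dish after each collection.

TrypLE cuts proteins after lysine and arginine, and it does not distinguish a cell's adhesion proteins from the fibronectin beneath them. Seven minutes is likely to damage the coating, along with matrix the cells have deposited, and the rinse then carries the pieces away. In ordinary culture, serum supplies fresh fibronectin and vitronectin, which recoat the plastic. Your defined medium probably offers little or no replacement. The fragments can make some matrix themselves, but loosened tissue may float or be aspirated before that happens, and emerging cells will have less to crawl on. A drop of just over a third would put you below two million. Even with enough cells, you could be selecting those that tolerate a poor surface and mistaking that for an effect of harvest order.

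Leftover enzyme is less worrying, despite the lack of serum inhibitors, because TrypLE is adequately stopped by dilution and you already rinse. Evaporation at 80% humidity will be faster than in a conventional incubator, but lidded dishes and regular feeding should contain it, and equal assay periods will expose all three harvests alike. Growth factors supplied by the medium are covered by your blanks, while normalising to viable cells handles differences in number, although it cannot undo selection.

I would therefore change the routine by recovering the fragments at every harvest, including any in the rinse, and replating them on freshly fibronectin-coated dishes in a shallow layer of medium until they attach. Run each secretion assay at the same cell density and for the same time on fresh coating, comparing harvests within donors. I think dwindling later yields are a substantial risk if you reuse the dishes, though I cannot say how steep the decline would be.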